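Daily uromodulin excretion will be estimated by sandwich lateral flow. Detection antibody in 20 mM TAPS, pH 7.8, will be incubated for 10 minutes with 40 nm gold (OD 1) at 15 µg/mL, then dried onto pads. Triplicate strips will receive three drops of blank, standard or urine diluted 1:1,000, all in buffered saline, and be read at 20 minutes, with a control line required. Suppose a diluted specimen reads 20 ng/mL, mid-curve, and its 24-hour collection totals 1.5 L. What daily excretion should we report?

Strips with a visible control line will be accepted, and the mean of each triplicate will be read against the standards. That reading depends on the gold staying dispersed in saline, which could fail if the antibody coat were sparse. However, 40 nm gold at OD 1 contains roughly 10¹¹ particles per mL, and 15 µg/mL IgG supplies about 6 × 10¹³ molecules per mL. That is roughly 600 antibodies per particle, several times what the surface can hold, and adsorption occurs within minutes in dilute buffer at this pH. The coating should therefore be ample. At 1:1,000, urine also adds negligible salt, so the label meets the same conditions in specimens and standards.

The mid-curve reading can thus be converted directly. Multiplying 20 ng/mL by 1,000 gives 20 µg/mL, or 20 mg/L, in the original urine, and this is multiplied by the 1.5 L collected over 24 hours. We will report a uromodulin excretion of 30 mg per day.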